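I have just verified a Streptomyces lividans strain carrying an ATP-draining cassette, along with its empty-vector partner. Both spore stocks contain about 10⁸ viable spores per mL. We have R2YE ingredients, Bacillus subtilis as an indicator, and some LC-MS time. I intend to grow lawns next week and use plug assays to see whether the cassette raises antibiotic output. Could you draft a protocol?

Build the comparison around 10³ spores per plate. A heavy lawn can switch on antibiotic production by itself, probably through early starvation. Your control would then be producing too, and by 10⁵ spores the zones may match even if the cassette works.

1. Pour exactly 20 mL of R2YE into each 9 cm dish. Omit the added phosphate, which leaves about 1 mM. Do not use phosphate to quiet the control, because 5 mM can repress both strains.
2. Serially dilute each stock to 10⁴ viable spores per mL and spread 100 µL. Resist adding more to get early confluence.
3. Prepare plates with 10⁴ and 10⁵ spores as well. Evidence for the density effect is thin and varies between labs, so check where your own control becomes active.
4. Incubate at 28 °C. At 48, 72 and 96 hours, transfer plugs from areas of similar coverage to your indicator plates.
5. Grow parallel cultures on cellophane and measure their dry weight. An ATP drain can increase growth, which could explain part of a larger zone.
6. Select a density and time giving reproducible growth of both strains and small control zones. If the control is strongly active throughout, use fewer spores or sample sooner. Confirm the comparison with independent cultures.
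7. Assay an extract dilution series and fit d = a + b·log₁₀(C), where d is diameter and C is concentration. For a diameter difference Δd, the production ratio is about 10^(Δd/b), provided the active compounds are similar.
8. Before accepting a negative result, analyse extracts of both mycelium and agar on the same LC-MS instrument. Matching zones can conceal tenfold differences in individual compounds.

If you later need material for purification, dense plates may serve you better.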